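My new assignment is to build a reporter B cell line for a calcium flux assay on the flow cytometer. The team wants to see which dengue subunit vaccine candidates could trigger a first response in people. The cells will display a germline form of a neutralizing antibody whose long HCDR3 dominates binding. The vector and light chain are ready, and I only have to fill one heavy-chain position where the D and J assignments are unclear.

These cells will be standing in for the public's B cells. Choosing by alignment would only approximate the original donor's rearrangement, and keeping the mature residue could give encouraging flux from inadequate candidates. Other people's junctions may usually carry something that neither choice supplies.

So I will gather deep heavy-chain repertoires from several dengue-naive donors. With the clearly templated residues reverted, my amino acid pattern will run from the D motif to HCDR3's anchored end, with spacing intact and a wildcard at the unclear position. Mutated D sites can be germline or mature, and the V-D junction stays open. I will begin at the antibody's loop length and widen if necessary.

Each clonotype counts once per donor, and each residue's share is its count over all matches. The receptor gets the residue with the largest share, even at the cost of signal. It should recur across donors and survive dropping any one, and I will call sparse or tied counts uncertain.

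The idea has support from only one antibody position, so active candidates should also face receptors with assorted natural junctions.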